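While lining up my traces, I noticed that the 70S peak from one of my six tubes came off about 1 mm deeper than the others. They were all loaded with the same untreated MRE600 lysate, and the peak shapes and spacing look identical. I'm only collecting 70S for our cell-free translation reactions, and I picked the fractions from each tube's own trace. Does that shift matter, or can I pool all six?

Pool all six. A 1 mm shift with identical peak shapes and spacing is normal variation between tubes, usually from small differences in fill height, gradient formation or where the fractionator started. Since you picked fractions from each tube's own trace, you have already corrected for it.

Carry on with your usual pelleting or buffer exchange to remove the sucrose, then measure the A260 of the pool, allowing about 24 pmol of 70S per A260 unit. Snap-freeze in single-use aliquots and store at −80°C, so your translation reactions all draw on one consistent batch.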